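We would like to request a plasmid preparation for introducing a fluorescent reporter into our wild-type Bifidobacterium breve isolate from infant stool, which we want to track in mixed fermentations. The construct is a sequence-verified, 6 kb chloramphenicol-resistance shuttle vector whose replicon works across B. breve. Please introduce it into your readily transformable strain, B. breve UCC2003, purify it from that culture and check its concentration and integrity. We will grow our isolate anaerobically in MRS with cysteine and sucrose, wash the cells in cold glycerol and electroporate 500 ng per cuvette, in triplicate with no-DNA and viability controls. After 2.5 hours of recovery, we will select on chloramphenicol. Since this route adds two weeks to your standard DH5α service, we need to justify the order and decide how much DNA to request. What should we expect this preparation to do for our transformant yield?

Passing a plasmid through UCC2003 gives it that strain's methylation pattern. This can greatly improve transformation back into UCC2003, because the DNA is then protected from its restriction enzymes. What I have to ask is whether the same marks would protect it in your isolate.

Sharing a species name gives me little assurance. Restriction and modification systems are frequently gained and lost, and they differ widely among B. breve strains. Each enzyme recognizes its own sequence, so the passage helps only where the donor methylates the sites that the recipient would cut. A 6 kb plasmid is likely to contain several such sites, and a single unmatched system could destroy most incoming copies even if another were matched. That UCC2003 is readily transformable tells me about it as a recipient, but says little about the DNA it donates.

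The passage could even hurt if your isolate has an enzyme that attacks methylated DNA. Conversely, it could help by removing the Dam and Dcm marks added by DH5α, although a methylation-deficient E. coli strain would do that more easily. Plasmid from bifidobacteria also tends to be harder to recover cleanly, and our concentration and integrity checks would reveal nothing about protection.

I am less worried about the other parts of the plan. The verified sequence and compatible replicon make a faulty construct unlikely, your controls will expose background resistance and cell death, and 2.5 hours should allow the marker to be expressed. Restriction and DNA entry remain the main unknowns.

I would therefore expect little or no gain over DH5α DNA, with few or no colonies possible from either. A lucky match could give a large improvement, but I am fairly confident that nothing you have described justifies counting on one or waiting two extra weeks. Which source makes the fewest assumptions about your isolate, then? DH5α also supplies a foreign pattern, so returning to it would exchange one set of possible targets for another. DNA without those marks remains open to ordinary restriction enzymes, but it offers nothing to enzymes that require methylation. UCC2003 DNA risks being exposed to both kinds, and could therefore give fewer colonies than unmethylated plasmid.

I would have the verified construct transferred into a dam⁻ dcm⁻ E. coli strain and purified from there, which also avoids the difficult extraction from bifidobacteria. Request about 5 µg, enough for three rounds of triplicates at 500 ng per cuvette, and keep your electroporation and controls as planned. Efficiency may still be low, but you need only a few good reporter clones. If viable cells yield none, have the isolate's methylation pattern read, and pay for passage through another Bifidobacterium only if that shows a match.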